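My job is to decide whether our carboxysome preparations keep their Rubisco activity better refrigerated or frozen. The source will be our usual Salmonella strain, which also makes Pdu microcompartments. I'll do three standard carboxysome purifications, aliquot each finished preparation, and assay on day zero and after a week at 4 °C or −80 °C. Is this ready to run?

Two particle populations go into one isolation, and isolations can keep one while shedding another. This one does: it recovers Rubisco without detectable Pdu diol dehydratase activity, and the Pdu method does the opposite. If I were cataloguing what the cells encapsulate, I'd need to split the culture, run both methods and assay both enzymes in each.

But to distort my answer, the loss would have to differ between storage conditions. My aliquots come from the same finished preparation, so all the selection precedes the comparison, and the selected material is exactly what we want to store. I'll go ahead, expressing each activity as a percentage of its day-zero value.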